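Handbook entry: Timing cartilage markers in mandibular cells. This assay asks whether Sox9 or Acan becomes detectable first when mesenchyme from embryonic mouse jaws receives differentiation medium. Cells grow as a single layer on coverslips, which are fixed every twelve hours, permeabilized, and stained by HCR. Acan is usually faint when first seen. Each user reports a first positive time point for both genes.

Faint transcripts can go undetected inside dense facial tissue fixed whole, which is why embryonic onset calls need fresh-frozen sections. A monolayer has no buried interior, so score these coverslips directly.

1. Stain all time points together, so that batch differences cannot mimic induction.
2. Hold confocal settings constant, so that images are comparable.
3. Require signal above no-probe coverslips in several cultures, to exclude background.
4. Report each gene's earliest detection, leaving ties unresolved because the sampling cannot separate them.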